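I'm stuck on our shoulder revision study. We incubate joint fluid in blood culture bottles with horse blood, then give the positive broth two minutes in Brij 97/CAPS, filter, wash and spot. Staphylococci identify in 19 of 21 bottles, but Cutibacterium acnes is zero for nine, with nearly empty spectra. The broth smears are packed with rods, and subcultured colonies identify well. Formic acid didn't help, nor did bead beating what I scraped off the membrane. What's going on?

My best bet is that you're losing the cells or their proteins before extraction. Good colony results clear the library, and bead beating should have helped if the wall were the only obstacle.

1. Most likely, Brij/CAPS is lysing C. acnes despite its thick wall, so its proteins wash through the filter and no extraction can recover them. Staphylococci surviving doesn't exclude this, because wall type doesn't reliably predict tolerance. It may not happen in every lab, so check it as below. Try detergent-free differential centrifugation, or saponin at about 1% final for five minutes, then spin at 13,000 g for two minutes and wash twice.
2. The rods may be staying on the membrane, or sitting in clumps that you don't transfer. Vortex the broth well and pellet instead of filtering, using hyaluronidase first if it's viscous.
3. Residual detergent or joint fluid may be suppressing a weak signal. An extra water wash and ethanol/formic acid/acetonitrile extraction should help.

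To separate these in an afternoon, split a heavy colony suspension between saline and Brij/CAPS for two minutes, then recover half of each by spinning and half by filtering. Failure in both Brij arms implicates the buffer, while failure in both filter arms implicates recovery. If all four work, suspect carryover from the bottle. Gram stain the scrapings too, since your broth smear only shows what went in.

For the next real bottle, I'd try 5 mL with saponin, centrifugation and full extraction whenever the film shows Gram-positive rods. Until you've validated that in seeded bottles, rely on anaerobic subculture of untreated broth, or your study could undercount C. acnes.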